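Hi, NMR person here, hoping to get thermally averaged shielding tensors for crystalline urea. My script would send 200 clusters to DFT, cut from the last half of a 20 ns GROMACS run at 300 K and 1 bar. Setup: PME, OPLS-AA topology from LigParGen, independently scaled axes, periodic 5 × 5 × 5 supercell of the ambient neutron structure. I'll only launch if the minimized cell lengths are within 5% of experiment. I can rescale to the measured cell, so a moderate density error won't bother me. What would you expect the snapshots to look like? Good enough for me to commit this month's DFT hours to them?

Urea's tetragonal crystal is a rather open structure held together by directional hydrogen bonds. Planar molecules form head-to-tail ribbons, neighbouring ribbons lie at right angles, and each oxygen accepts four hydrogen bonds. LigParGen gives you generic parameters and atom-centred charges aimed mainly at liquids and solutions, with nothing ensuring that this packing is stable.

Your minimization test says little about that. At the symmetric starting structure, forces along symmetry-breaking directions cancel, so a minimizer can stay in a shallow basin or near a saddle and return respectable cell lengths. Ten nanoseconds at 300 K with independently moving axes gives the molecules ample opportunity to leave, and you only start collecting after that.

So I would not count on the snapshots looking like experimental urea with thermal motion added. There is a substantial risk of tilted or reoriented ribbons, unequal a and b axes, and a different hydrogen-bond network, possibly with partial disorder. I can't tell which from the setup alone. Rescaling would repair the density but leave the wrong neighbours in place, and your shielding tensors, especially for oxygen and hydrogen, depend strongly on those contacts. Two hundred clusters could then give a well-converged average for the wrong solid.

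The other settings worry me less. PME is appropriate, the shortest box edge of about 2.35 nm accommodates a 1.0 nm cutoff, and snapshots 50 ps apart should sample vibrations and librations adequately. A longer run would not cure a force field that prefers different packing.

Don't commit the DFT hours on the minimized cell. Run the inexpensive MD, then fold its last half into one unit cell and compare it with the neutron structure before rescaling. Look for equal a and b, carbonyls along c, perpendicular ribbons and four hydrogen bonds per oxygen at about the measured distances. If those survive, rescale and launch. If they don't, discard that trajectory and generate snapshots by thermally sampling periodic, dispersion-corrected DFT phonons at the experimental cell, even if that leaves hours for fewer clusters.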